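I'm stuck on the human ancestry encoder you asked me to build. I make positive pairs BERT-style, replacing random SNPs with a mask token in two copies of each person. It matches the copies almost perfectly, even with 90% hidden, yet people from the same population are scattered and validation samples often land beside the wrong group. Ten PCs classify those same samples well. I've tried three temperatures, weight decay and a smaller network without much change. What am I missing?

Masking alone is the likeliest problem, probably because it lets the network fingerprint individuals. Every visible call is exact, and even 10% of a large SNP panel identifies a person, so it can match copies without learning ancestry, while the loss pushes apart people from the same population. Heavier masking, temperature and weight decay leave that shortcut open.

Make allele flipping your main augmentation, so that no call can be trusted. For each copy in every batch, draw a rate uniformly between 0 and 0.99 and flip each SNP with that probability: 0 or 2 becomes 1, and 1 becomes 0 or 2 with equal chance. The rates needn't be biologically realistic. Then mask at a separately drawn rate from the same range. The gain may vary with subtle structure, so compare maxima of 0, 0.5 and 0.99 for each over several seeds.

Before retraining, check for a second problem: a network trained on heavily masked inputs may misread complete ones. Embed the same training people unmasked and at the training mask rate. If only the masked versions group properly, varying the rate as above should help. If both scatter, the pairs are the likely cause. Also compare the layers before and after any projection head, as the earlier one often classifies better.

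If flipping isn't enough, pair each person with someone drawn from their 10 to 20 nearest neighbours in your ten-PC space, after removing relatives, and exclude those neighbours from the negatives. To avoid relying on PCA, try replacing 30 to 50% of each view's genotypes with those of random donors, though fingerprinting can survive it.

Choose checkpoints by nearest-neighbour population accuracy on validation samples, fitting the PCs on training people only. If you still can't match ten PCs, use population labels in a supervised contrastive loss, or keep PCA, which is hard to beat here.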